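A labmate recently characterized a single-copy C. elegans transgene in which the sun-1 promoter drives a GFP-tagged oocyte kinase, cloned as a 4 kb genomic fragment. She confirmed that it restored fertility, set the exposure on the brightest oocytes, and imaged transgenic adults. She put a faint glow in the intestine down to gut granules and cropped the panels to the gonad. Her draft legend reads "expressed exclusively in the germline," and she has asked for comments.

The word "exclusively" is not yet supported. Granules do autofluoresce, but without untagged animals she cannot tell whether they explain all of the glow. Her fragment also retains native introns, which might activate intestinal transcription through GATA-factor sites whatever the promoter. Restored fertility shows only that the kinase works.

The most useful fix is another imaging session. She should capture entire transgenic and age-matched untagged worms with identical settings, adding a longer exposure. She should then subtract the controls' mean intestinal intensity and compare the remainder with their spread. A GFP-specific excess that reappears in an independent insertion belongs in the legend.

She should also scan both strands of the introns. Short motifs often match by chance, and this explanation remains unproven. Testing it means looking for transgene RNA in the gut and comparing a synthetic-intron version at the same locus.

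If the gut signal is real, she must remove it and retest rescue before claiming germline action. It would not show that the endogenous kinase is made there.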